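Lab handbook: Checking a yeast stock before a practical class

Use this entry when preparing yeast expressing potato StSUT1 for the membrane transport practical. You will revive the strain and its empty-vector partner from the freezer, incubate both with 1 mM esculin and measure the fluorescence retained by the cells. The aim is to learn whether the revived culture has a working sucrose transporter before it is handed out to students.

Low-affinity SUT4-type transporters can look inactive at 1 mM esculin. They are best started at 8 mM and pH 5, with a check at both concentrations because results differ between labs. StSUT1, however, has high affinity and gives uptake above empty vector at 1 mM, so the standard recipe applies.

1. Dissolve esculin at 1 mM in 25 mM phosphate buffer at pH 3, because this pH suits SUT1.
2. Resuspend each cell pellet in 200 µL and shake for 60 minutes at 30 °C. Treat both strains alike so that the empty vector gives a fair background.
3. Pellet at 1,300 × g for five minutes and wash twice with 200 µL of phosphate buffer to remove dye left outside the cells.
4. Resuspend and read at 367 nm excitation and 454 nm emission. Divide by OD600 so that a denser culture does not pass for a more active one.
5. Release the stock for class once it reads clearly above empty vector, and keep 1 mM in the students' instructions.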